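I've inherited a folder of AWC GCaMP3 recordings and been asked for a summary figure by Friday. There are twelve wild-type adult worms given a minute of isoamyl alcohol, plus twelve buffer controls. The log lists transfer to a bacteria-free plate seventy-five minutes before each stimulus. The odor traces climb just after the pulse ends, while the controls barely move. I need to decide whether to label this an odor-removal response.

I would expect a flat average if these adults had come straight off food, since feeding can switch this response off. The log shows seventy-five minutes without food for all of them, so the usual reading stands. I'll compute (F − F₀)/F₀ from a fixed baseline, plot individual peaks and means beside the buffer controls, and label it an odor-removal response. The interval goes in the legend. Evidence on fed worms is mixed across labs, so I'd check them myself before making any claim about them.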